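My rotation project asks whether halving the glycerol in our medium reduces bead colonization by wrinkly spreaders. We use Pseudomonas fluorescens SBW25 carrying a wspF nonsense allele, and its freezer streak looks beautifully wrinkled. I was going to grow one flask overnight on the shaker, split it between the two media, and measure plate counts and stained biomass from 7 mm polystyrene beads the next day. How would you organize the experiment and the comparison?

A wrinkly wspF population can yield a fifth to two fifths smooth colonies after just one shaken overnight and a day on beads. The likely explanation is that suppressors escape the burden of making matrix, and selection for attachment fails to remove them. Equal totals in your two media could therefore hide different wrinkly numbers. Above all, measure the mixture going in and coming out.

Replace the single flask with three or more, founded from different wrinkly colonies, and do not subculture them. Disperse each overnight so that your pipette collects aggregated cells too. Begin with 10 seconds of sonication at 30% amplitude, tuning it against clumping and survival. Plate each suspension, then dilute it 1:100 into both media, with two beads per tube. Shake at 28°C for 24 hours.

Vortex one bead from each tube into a measured volume of buffer and plate a dilution series. Look for remaining clumps, which make wrinkly cells seem scarcer. Keep two tallies on all plates, using SBW25 colonies of the same age as your smooth standard.

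Multiply each tally by the dilution factor and recovery volume, then divide by plated volume. List total CFU, wrinkly CFU, and the proportion smooth for every bead, beside its inoculum's proportion. Compare wrinkly CFU between media within each starter culture. The result describes wrinkly cells living with smooth neighbors, which may compete or attach with them.

Give the remaining bead 15 minutes in 0.1% crystal violet, three washes, and elution in 95% ethanol, then measure absorbance at 590 nm. Biomass reflects both types and can rise while CFU falls.

Finally, restreak smooth isolates to verify that the change is inherited. Sequencing can distinguish suppressors, which retain the nonsense allele, from revertants or stray ancestors. The frequency I gave is not established across alleles or media, so let your plates determine it.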